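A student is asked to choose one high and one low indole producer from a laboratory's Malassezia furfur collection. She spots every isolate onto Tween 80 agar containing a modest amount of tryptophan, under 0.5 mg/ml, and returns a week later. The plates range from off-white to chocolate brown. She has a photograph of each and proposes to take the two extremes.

**Question 1. What does an off-white plate establish?**

It shows only that the isolate made little pigment on that agar. Strains differ in their response to the medium, and pigmentation is greatest when tryptophan provides nitrogen alongside a separate carbon source. Inorganic sulfur also encourages it. A competent producer can thus land at the bottom of her ranking. Missing sulfur is a possible explanation, but the evidence is slim and the error rate unknown. She can find out for her collection by changing the base.

**Question 2. How should she repeat the screen?**

She should prepare two media, each with 20 g agar per litre and no peptone or ammonium. A litre of peptone-free mDixon takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol. A litre of minimal medium takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile.

Everything goes onto the first at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Using photographs from days 4 and 8, she compares colonies and nearby agar with each isolate's tryptophan-free plate, allowing for the colour of uninoculated medium. She ranks where browning has not yet saturated. Pale isolates then get about ten days on the second medium, where browning would reveal a medium-dependent phenotype.

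**Question 3. When can she commit to a pair?**

She first tracks her candidates in broth for a week, expressing pigment as blank-corrected OD400 of cell-free supernatant divided by culture OD600. She then tests cultures with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter, because colour misses some indoles. Her low producer must grow comparably, lack colour on both media and be low in that final assay.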